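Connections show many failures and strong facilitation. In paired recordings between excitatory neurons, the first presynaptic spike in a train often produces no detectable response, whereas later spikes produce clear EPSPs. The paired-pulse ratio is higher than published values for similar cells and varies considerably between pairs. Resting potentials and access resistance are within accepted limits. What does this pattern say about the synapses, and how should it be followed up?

These are most likely synapses with low initial release probability, where residual calcium boosts release on later spikes. That can be normal, and variation between pairs is expected.

Check the analysis first, because small first responses inflate ratios. Collect 50 to 100 sweeps, 10 to 15 seconds apart, and divide the mean second amplitude by the mean first, including failures. Average the apparent failures to reveal small EPSPs hidden in noise.

Next, match the published calcium, magnesium, temperature, age and spike interval. Raising calcium to 3 or 4 mM should reduce failures and facilitation if release probability is low. If it is unusually low under matched conditions, test for tonic adenosine inhibition with 100 to 200 nM DPCPX. Fill both cells too, since a misidentified somatostatin interneuron target would give this pattern.

If it remains unexplained, ATP and GTP spilled from approaching pipettes may be suppressing transmission. This is uncertain outside rat CA3, so compare with nucleotide-free internal in separate slices, watching for rundown.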